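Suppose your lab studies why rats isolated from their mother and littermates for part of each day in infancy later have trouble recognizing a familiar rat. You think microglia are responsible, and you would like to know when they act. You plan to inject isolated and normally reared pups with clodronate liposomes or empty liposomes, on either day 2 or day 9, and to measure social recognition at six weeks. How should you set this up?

An empty liposome is still something a microglial cell engulfs, and in a newborn it may alter that cell. Anesthesia and injection are challenges too. Your isolated controls might therefore fail only because they were hit twice. Clodronate removes the cells responding to both hits, so you could see a convincing rescue of a deficit that isolation alone would never cause.

The first step matters most. Under each rearing condition, run four treatments: no injection, saline, empty liposomes and clodronate liposomes. Saline against no injection tells you about the procedure. Empty liposomes against saline tells you about the particles.

Second, collect brains about 24 hours after saline or empty liposomes, at both ages. Score the percentage of unbranched microglia, since average branching can hide a change. A shift either way counts.

Third, for each treatment and sex, take the isolated mean minus the normally reared mean. Compare these effects by interaction contrasts, meaning differences between the differences, with confidence intervals. Matching deficits in the three controls, reduced by clodronate, support a microglial role in isolation itself. A deficit with empty liposomes alone points to the vehicle. One found in both injected controls, but absent without injection, points to the procedure.

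Fourth, use the same anesthetic at both ages if you can, and check that the isolation effect repeats across vehicle cohorts. Otherwise your sensitive period could be a difference in anesthetic or batch.

Fifth, count microglia over time, since they may be back in about a week, and see whether depletion harms normally reared rats.

I should say that the evidence for altered microglia is limited, and the double hit to behavior remains a hypothesis, which these groups let you test. If you end up with liposome groups only, claim the deficit and its prevention for liposome-injected animals, and state that the deficit may need the vehicle or procedure as well as stress.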